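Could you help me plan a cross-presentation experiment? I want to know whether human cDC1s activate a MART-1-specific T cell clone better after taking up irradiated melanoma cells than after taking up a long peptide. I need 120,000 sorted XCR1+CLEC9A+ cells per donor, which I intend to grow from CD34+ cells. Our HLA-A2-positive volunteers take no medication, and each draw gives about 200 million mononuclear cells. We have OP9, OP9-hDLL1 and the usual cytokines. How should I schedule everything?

The usual schedule expands progenitors in cytokines and then moves them to OP9/OP9-hDLL1, but it was developed for cord or mobilized blood. Your draws will supply only about 30,000 progenitors each, and these non-mobilized cells can fail to expand without feeders and grow poorly on OP9-only stroma. You could reach assay day with too few cells.

Plate them directly on human bone marrow mesenchymal stromal cells (MSCs) mixed 3:1 with OP9-hDLL1. Expect roughly 100-fold expansion, about ten times the live yield on OP9/OP9-hDLL1, with a larger cDC1-like share.

1. The day before the draw, harvest feeders with 0.05% trypsin. Irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy.
2. Seed 2,250 MSCs and 750 OP9-hDLL1 per round-bottom 96-well in IMDM with 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
3. After 24 hours, gently wash off loose feeders and add 1,000 sorted CD3−CD19−CD34+c-KIT+ cells per well.
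4. Include FLT3L at 100 ng/mL, SCF, TPO and GM-CSF at 5 ng/mL each, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL.
5. Change half the medium, with cytokines, every six to seven days.
6. Harvest between days 14 and 21 and sort XCR1+CLEC9A+ cells. Bulk cultures contain cDC2-like cells that could also activate your clone, and CD141 alone would admit monocytic cells.

The evidence comes from one laboratory and results elsewhere are mixed, so this may not hold for you. Run a pilot beside OP9/OP9-hDLL1 wells to check the benefit and choose the harvest day.

Count the pilot with your own gate, since only some cDC1-like cells carry both markers. Progenitors needed equal target cells divided by (gated yield per progenitor × sorting recovery). If those values were 10 and 0.6, you would need 20,000 progenitors in 20 wells. Time your T cells for that harvest.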